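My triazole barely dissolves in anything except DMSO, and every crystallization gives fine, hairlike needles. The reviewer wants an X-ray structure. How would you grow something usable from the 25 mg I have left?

I'd try slow vapour diffusion into DMSO, but show your crystallographer the needles first, since a microfocus source or synchrotron may manage them.

1. Dissolve 2 mg portions in 0.1 to 0.2 mL of DMSO and filter into small vials.
2. Stand each inside a closed jar containing water, methanol or ethyl acetate, and leave for two weeks. If hairs form quickly, dilute the antisolvent with DMSO.
3. In parallel, cool a hot, nearly saturated DMF or DMSO solution slowly in a Dewar. Repeated gentle warming and cooling dissolves the finest needles and thickens the survivors.

Keep crystals in their mother liquor, as solvates can crumble on drying. Reserve 10 mg, because the best fallback is electron diffraction (MicroED), which suits very thin needles and needs under a milligram.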